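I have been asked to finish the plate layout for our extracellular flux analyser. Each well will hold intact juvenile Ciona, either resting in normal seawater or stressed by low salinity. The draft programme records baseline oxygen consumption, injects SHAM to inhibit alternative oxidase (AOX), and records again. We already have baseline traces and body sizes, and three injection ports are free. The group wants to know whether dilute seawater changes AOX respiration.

What catches my eye is that SHAM reaches whole, resting animals with no cyanide present. High doses of either inhibitor alone can double consumption or more, and stress can cancel or invert the response. Using each well as its own control won't remove that, so baseline minus SHAM could mimic AOX switching on.

I need the drop SHAM causes under cyanide. At both salinities, I'll assign about ten wells each to vehicle, SHAM, KCN and the mixture, matching solvent, pH and exposure time, with animal-free blanks for each. First I'll pilot for the lowest SHAM dose that maximally suppresses cyanide-resistant respiration.

My endpoint will be rate(KCN) − rate(KCN + SHAM), with the mixture's rate listed as residual consumption. I'll model drug by salinity, allowing for mass and run date. The result is apparent capacity, which relies on SHAM's specificity and doesn't give normal flux.

Labs disagree about stimulation, and Ciona may not show it, so I'll inspect the signed single-drug changes. Any stimulation rules out pathway percentages.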